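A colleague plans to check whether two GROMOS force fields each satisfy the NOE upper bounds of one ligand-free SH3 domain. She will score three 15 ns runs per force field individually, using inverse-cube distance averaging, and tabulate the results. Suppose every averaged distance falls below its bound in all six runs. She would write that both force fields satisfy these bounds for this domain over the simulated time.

The point to examine in a plan like this is whether run-by-run scoring makes agreement look worse than it is. An NOE reflects a whole ensemble and gives extra weight to short distances. When runs sample different conformations, one can exceed a bound that their combined frames would satisfy, and averaging the separate scores then exaggerates the disagreement.

Here, however, no run exceeds any bound. The distance R = ⟨r^−3⟩^(−1/3), calculated from proton separations r over the combined frames, must lie between the smallest and largest single-run values. All of those are under the limit, so the combined value is too. Both procedures give a violation score of exactly zero. There is likewise no cluster of large violations to trace to an individual residue.

Her conclusion is confined to this domain and these runs, and it ranks neither force field above the other, so it calls for no additional proteins. She should score the runs individually as planned and report that both force fields meet the bounds.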